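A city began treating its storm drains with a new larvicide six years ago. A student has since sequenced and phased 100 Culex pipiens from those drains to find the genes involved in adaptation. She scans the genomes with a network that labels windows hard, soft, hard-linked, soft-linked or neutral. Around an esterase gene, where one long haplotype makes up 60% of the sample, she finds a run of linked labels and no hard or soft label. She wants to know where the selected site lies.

Such data can arise when a favored mutation carries its haplotype partway to fixation while the remaining chromosomes stay diverse.

Question 1. Do the labels rule out the esterase?

They do not. A network trained on completed sweeps mostly calls partial hard sweeps linked, and only occasionally soft, even at the selected site. They probably look like the shoulders of a completed sweep.

Question 2. How should she retrain it?

She should add four classes: partial hard, partial soft and a linked version of each. About 2,000 simulations per class under her population's history is a reasonable start, with partial sweeps ending between 0.20 and 0.99. The selected site belongs in the sixth of 11 subwindows, or randomly in another for linked classes. This should recover most partial hard sweeps while largely preserving accuracy on the original classes.

Question 3. What must she verify?

Not every lab finds this pattern, so she should compare both networks' held-out confusion matrices, separating sweep types and positions. She should also consider adjacent windows, balancing selection and introgression before crediting the esterase.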